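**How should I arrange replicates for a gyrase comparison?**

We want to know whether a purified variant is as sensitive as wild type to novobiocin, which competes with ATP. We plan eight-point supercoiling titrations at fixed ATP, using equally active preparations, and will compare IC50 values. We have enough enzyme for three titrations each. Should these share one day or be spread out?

**Best answer**

Whether replication helps depends on whether a midpoint captures the response. It can fail when the response's ceiling changes unnoticed. With poisons, which trap gyrase on cut DNA, a resistant variant can show a normal IC50 and an even lower half-maximal cleavage dose while its maximal cleavage collapses. There you must compare baseline-subtracted plateaus.

That requires a drug that works by trapping cleavage complexes. Novobiocin is a purely catalytic inhibitor, so supercoiling inhibition is the relevant response.

Use three separate days, with both enzymes side by side and fresh drug dilutions each time. Calculate each day's variant/wild-type IC50 ratio, and report the geometric mean with its confidence interval.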